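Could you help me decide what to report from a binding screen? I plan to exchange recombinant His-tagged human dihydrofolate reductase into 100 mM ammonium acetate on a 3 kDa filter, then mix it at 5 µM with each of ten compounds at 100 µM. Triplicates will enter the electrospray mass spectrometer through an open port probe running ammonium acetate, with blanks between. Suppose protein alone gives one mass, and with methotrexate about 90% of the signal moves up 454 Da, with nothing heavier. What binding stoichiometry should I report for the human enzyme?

Methotrexate has a mass of about 454 Da, so the shift corresponds to one molecule per protein. The single mass for protein alone gives you a clean starting point, and the absence of a peak at +908 Da is informative. With a twentyfold excess of ligand, a second site of appreciable affinity or substantial nonspecific attachment during electrospray should give some doubly bound protein.

Since you want to describe the human enzyme, it is reasonable to ask whether the His tag affects the count. To do so, it would have to either hide a second site or supply the only site you see while the real one stayed empty. Neither is credible here. Human dihydrofolate reductase is a monomer with one folate pocket, which binds methotrexate very tightly, and a short, flexible terminal tag offers nothing comparable. Extensive binding that stops at one ligand is just what that pocket should produce, so you do not need to remove the tag to make this assignment.

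The remaining 10% of unshifted signal does not make the stoichiometry 0.9. It could come from a little inactive protein or some loss of ligand during measurement, and it has no bearing on how many ligands each complex contains.

Report a 1:1 stoichiometry, one methotrexate per enzyme monomer, with about 90% of the protein signal in the complex at 5 µM His-tagged enzyme and 100 µM ligand.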